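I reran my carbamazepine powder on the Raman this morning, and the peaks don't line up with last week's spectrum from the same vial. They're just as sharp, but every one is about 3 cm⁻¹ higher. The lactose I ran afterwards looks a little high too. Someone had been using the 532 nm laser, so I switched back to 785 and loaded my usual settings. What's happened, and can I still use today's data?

The wavenumber calibration has almost certainly shifted, probably when the laser and grating were switched. A uniform offset, with lactose also reading high, points to the instrument, since a form change would alter individual bands differently. Today's data should be usable after correction.

1. Before adjusting anything, measure silicon with this morning's settings. It belongs at 520.7 cm⁻¹, so about 523.7 would confirm the offset.
2. Subtract the measured offset from today's spectra, keeping the raw files and noting the correction. If the setup has already changed, use last week's carbamazepine peaks to calculate it.
3. Run the calibration routine for the 785 nm laser and your grating, since loading settings doesn't necessarily recalibrate.
4. Rerun the carbamazepine, which should match last week's within about 1 cm⁻¹.

If it doesn't, check polystyrene across the full range and ask the instrument's owner to check the spectrograph calibration and laser wavelength. Remeasure anything for regulated work or where shifts of 1 to 2 cm⁻¹ matter. A quick silicon spectrum after every laser change will catch this next time.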